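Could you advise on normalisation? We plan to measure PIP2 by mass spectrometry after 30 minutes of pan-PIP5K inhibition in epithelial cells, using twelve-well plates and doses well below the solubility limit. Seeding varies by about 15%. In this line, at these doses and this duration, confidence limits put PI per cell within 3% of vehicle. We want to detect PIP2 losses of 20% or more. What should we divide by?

PI is the usual choice, though it shares the treated cells with your analyte, and a comparator exposed to an intervention can shift. Normal B cells, for instance, can slow down beside mutant competitors and so exaggerate the mutants' advantage. With lipids, two days of PIP5Kα/γ knockdown can lower PI and disguise PIP2 loss as compensation.

That error needs PI per cell to change appreciably, and under your exact conditions it doesn't. A 3% shift could neither hide nor manufacture a 20% loss. Correct each lipid against its internal standard, divide PIP2 by PI, and compare with vehicle within each experiment. This will remove your seeding variation, probably more precisely than protein would.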